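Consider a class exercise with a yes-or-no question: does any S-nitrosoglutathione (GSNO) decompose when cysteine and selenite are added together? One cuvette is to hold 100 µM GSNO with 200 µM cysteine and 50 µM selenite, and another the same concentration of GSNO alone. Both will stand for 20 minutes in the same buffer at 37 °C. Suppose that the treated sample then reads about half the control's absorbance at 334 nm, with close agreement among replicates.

A simple comparison of endpoints answers this question. To see why, consider the direction in which such a reading can err.

When cysteine is present with about 10 µM or more selenite, absorbance at 334 nm first declines as GSNO breaks down and then increases as secondary products accumulate. Subtracting the absorbance at 500 nm does not remove their contribution. This matters when the aim is to say how much GSNO has decomposed, since a late reading makes the loss look too small. Such work calls for a time course at 0.5–3 µM selenite or, at higher doses, a lower bound taken from the absorbance minimum.

Here the aim is only to establish that some GSNO has gone, and the treated sample is already far below its control. The products add absorbance, so they can narrow that gap but cannot create it. Removing their contribution would only make the difference larger.

The ordinary procedure is therefore sufficient.

1. Prepare treated and control samples in replicate from one GSNO stock, matching the final volumes so that dilution cannot explain a difference.

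2. Hold them at the same temperature and shield them equally from light.

3. Zero the spectrophotometer on buffer, and read each sample at 334 nm at 20 minutes in matched cuvettes.

4. Subtract the mean treated reading from the mean control reading, and compare that difference with the scatter among replicates.

Keep the written conclusion as narrow as the question. A reading of half the control does not mean that half the GSNO remains, or that the reaction stopped halfway. The comparison also concerns the two additions together, without apportioning the effect between them.

With a gap this large and replicates in close agreement, there is no need to lower the dose or collect a time course. Conclude that GSNO decomposed on adding cysteine and selenite.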